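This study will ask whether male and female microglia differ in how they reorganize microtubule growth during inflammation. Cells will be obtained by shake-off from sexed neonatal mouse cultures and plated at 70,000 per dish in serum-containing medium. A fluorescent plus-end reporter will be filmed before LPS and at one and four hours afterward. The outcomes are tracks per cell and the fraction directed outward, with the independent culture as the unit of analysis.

The first instinct would be to buy a microglia-evolved capsid and allow a week, or to transfect mRNA. A week would overrun our four-day limit after plating, and neither measure should be needed, because standard AAV-DJ expresses promptly in this preparation.

We will apply single-stranded AAV-DJ encoding a CBh-driven plus-tip peptide fused to eGFP, at 5 × 10^4 genomes per cell. Cells multiplied by dose and divided by titer gives 3.5 µL of a 10^12 genomes/mL stock. Five-minute movies will be acquired two days later. Weak, homogeneous fluorescence is the intended outcome and will not justify exclusion or extra vector.

Because this approach has not worked consistently across laboratories, analysis will proceed only after two checks. First, each lot must yield discrete comets in a pilot spanning one third to three times the dose, and the lowest adequate dose will be retained. Second, vector alone must produce no detectable increase in Nos2, Ptgs2 or Il1b in either sex, while LPS must induce them. Passing will not be taken to exclude subtler immune effects.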